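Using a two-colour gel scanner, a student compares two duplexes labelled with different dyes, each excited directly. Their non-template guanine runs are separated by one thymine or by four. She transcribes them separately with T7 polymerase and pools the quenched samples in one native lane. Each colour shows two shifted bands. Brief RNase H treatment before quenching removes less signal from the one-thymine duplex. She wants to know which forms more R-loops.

**Does less lost signal mean fewer R-loops?**
It need not. R-loops whose displaced strand forms a short-looped G-quadruplex can partly withstand mild digestion, so subtraction particularly undercounts the one-thymine duplex.

**What should she calculate?**
For each colour, she should divide both shifted bands' summed signal by the undigested lane's total.

**What must she verify?**
Both bands should run above a quadruplex-only marker and vanish when ITP/GMP replaces GTP. Only the slower should vanish with 7-deaza-GTP/GMP. Since reports of resistance conflict, she should also follow digestion over time at 25 and 37 °C.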